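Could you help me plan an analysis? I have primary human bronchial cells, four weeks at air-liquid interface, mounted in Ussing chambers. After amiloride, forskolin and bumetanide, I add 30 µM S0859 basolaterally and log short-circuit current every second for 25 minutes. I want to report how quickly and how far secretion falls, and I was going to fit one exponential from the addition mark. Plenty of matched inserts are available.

Do not fit from the mark yet. In these cultures S0859 evokes a small, transient rise that persists under CFTR block. CaCCinh-A01 inhibits it, which points to calcium-activated chloride channels. Bumetanide has already removed over half the CFTR current, and S0859 takes only a little more, so even a small rise can create a false delay and distort the time constant.

1. Give matched inserts amiloride, CFTRinh-172, forskolin and bumetanide, then S0859 or vehicle. Record the rise's size, duration and final level. The evidence for this effect is pharmacological and from few donors, so your own control decides. If it matches vehicle, fit as planned after mixing.

2. Find the lowest apical CaCCinh-A01 concentration and preincubation time that remove the rise. Confirm that the forskolin-stimulated current is spared, because this blocker can inhibit CFTR. Omit it if either check fails.

3. Run test inserts with amiloride, CaCCinh-A01 if it passed, forskolin and bumetanide. Add S0859 on a stable plateau, and finish with CFTRinh-172 to define zero CFTR current.

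4. Fit I(t) = I∞ + A·exp(−t/τ), where I∞ is the final plateau and A is the decaying amplitude. Begin after mixing if the rise is suppressed, and otherwise after the duration found in step 1.

5. Alternatively, subtract the baseline-corrected control from runs without CaCCinh-A01, but only if that control returns to baseline. Some preparations lose current to S0859 even without CFTR, and subtraction would then remove real inhibition. It is always approximate, since CFTR block alters chloride's driving force.

6. Check that τ holds with a later start and agrees between methods. Call it apparent, because it includes drug access. If an unsuppressed rise covers most of the decline, report only plateau inhibition, which should be little affected.

Avoid calling the leftover current bicarbonate-independent, since carbonic anhydrase still supplies bicarbonate.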